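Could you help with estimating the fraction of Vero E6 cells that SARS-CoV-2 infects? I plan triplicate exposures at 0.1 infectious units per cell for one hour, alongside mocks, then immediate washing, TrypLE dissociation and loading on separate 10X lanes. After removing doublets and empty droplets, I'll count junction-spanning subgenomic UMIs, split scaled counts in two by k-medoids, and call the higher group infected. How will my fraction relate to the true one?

Suppose my mocks are clean and my triplicates agree, yet the fraction is wrong. What could I have missed? At 0.1 infectious units per cell, Poisson statistics predict about 9.5% infected, or somewhat fewer with incomplete adsorption. But I only recognise those cells once they make subgenomic RNA. Incoming virions carry genomic RNA, and entry, translation and replicase assembly must precede subgenomic transcription. That takes a few hours to become readily detectable, and I am harvesting at one. Mocks cannot reveal this, and the shortfall would affect nearly every infected cell.

Could background fill the gap? The inoculum may contain subgenomic RNA from lysed producer cells, but washing should leave little, and it would not mark infected cells reliably. K-medoids will still split any scattered counts in two, so a higher group proves nothing.

I therefore expect a fraction far below the true one, probably near zero, with the few positives largely reflecting carryover. I would wash at one hour, then incubate until roughly six to eight hours before dissociating, aiming to precede substantial secondary spread. A short time course with nucleocapsid staining would settle the timing, and the one-hour sample would make a useful background control.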